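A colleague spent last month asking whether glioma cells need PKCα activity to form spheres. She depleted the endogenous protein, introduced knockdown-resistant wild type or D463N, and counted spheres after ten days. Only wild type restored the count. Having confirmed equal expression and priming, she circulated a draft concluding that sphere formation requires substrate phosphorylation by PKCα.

Review: The draft should say that D463N failed to rescue, leaving both lost catalysis and altered conformation as explanations. This mutant matures normally yet holds ATP over a thousand times more weakly than wild type. D463H, also inactive, suffers about a hundredfold loss and can reproduce or exceed wild-type effects, so it could reverse her conclusion.

The essential revision is to count spheres with both alleles beside wild type and vector, keeping protein levels equal. She should also obtain ATP and ADP binding curves and calculate occupancy from [ATP]/([ATP] + Kd). The more informative allele will be whichever follows wild type in dephosphorylation, degradation, and 1% Triton X-100 partitioning across 0, 4, and 24 hours of 500 nM PMA.

Any rescue would make catalysis dispensable here, although overshoot by D463H at endogenous levels would suggest a bypass. Two failures, including a normally regulated allele, would support her claim and justify acute inhibition, which can itself affect conformation. The evidence is narrow and inconsistent between laboratories, so she should check the allele difference herself.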